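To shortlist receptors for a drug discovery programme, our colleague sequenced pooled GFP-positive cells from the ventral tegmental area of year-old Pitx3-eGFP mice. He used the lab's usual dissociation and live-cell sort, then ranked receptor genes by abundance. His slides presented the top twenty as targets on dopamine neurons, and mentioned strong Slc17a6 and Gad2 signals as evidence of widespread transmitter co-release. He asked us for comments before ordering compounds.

The order should wait until he knows which cells carry those receptors. Near the midline, Pitx3 labels many neurons with scant Slc6a3, the dopamine transporter gene, and about half of these are non-dopaminergic. Across the midbrain, transporter-low cells can go from roughly a tenth of labelled neurons to over half after isolation. That estimate is tentative, and his region and age may differ. Such cells could supply both the receptors and the apparent co-release signal, although some true dopamine neurons do express Slc17a6 or Gad2.

Using the same line, he should index-sort and sequence single cells, identify clusters expressing Th, Slc18a2 and Slc6a3 together, and add up their counts within each animal. Receptors should be ranked there, with separate lists for Th-positive and Th-negative transporter-low cells.

He should also count GFP, TH and Slc6a3 in sections from year-old mice, covering the midline. For a group forming fraction s of sorted cells and t in tissue, [s/(1−s)]/[t/(1−t)] above one shows over-recovery. Any overall dopamine neuron ranking should weight the dopaminergic subtypes by their tissue abundance.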